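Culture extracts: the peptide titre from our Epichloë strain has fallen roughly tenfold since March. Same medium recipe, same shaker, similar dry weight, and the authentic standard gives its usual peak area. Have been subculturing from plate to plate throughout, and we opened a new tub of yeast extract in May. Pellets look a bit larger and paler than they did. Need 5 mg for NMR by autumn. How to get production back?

Go back to the oldest frozen or stored stock, ideally from March or earlier. Serial subculture has most likely selected a poor producer, and the paler pellets fit that. The yeast extract is the next suspect, since lots differ enough to repress secondary metabolism.

Test both at once by growing old and current cultures with old and new yeast extract, in triplicate, sampling at two or three times around the usual harvest. If the old tub is gone, borrow another lot.

- If titre follows the culture, freeze plenty of mycelial plugs from the producer in 15 to 20% glycerol at -80 °C and start each batch from one.
- If it follows the yeast extract, screen a few lots, also at half strength, and buy enough of the best.
- If everything is low, homogenise and standardise the inoculum, because large pellets become oxygen limited. Also spike a culture with standard to check extraction recovery and ion suppression.

Without an early stock, screen 10 to 20 single-spore or hyphal-tip isolates, reisolate from infected grass or seed, or request the strain again. Confirm its identity by ITS sequencing.

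Each round takes weeks, so start extra flasks now and freeze every extract. Plan for 10 to 15 mg in crude material to allow for purification losses, and ask about a cryoprobe, as 1 mg may be enough.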